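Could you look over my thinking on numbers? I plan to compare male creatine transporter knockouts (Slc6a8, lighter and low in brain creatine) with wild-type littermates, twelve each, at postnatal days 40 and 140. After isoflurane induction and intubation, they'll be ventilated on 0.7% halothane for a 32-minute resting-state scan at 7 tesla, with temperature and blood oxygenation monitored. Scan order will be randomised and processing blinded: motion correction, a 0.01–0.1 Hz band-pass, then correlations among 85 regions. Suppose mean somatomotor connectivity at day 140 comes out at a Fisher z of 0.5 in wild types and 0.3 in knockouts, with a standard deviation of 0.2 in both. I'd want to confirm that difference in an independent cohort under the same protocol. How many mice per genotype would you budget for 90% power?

Let's write down the effect first. A difference of 0.2 divided by a standard deviation of 0.2 gives a standardised effect of 1. The usual calculation assumes independent, roughly normal observations with similar variances. One mean Fisher z per mouse fits that well, provided somatomotor connectivity at day 140 is our single confirmatory endpoint.

Next we ask whether the scanning method transfers to these animals. Light halothane protocols were established in normal mice and rely on comparable sedation and physiology. Lighter, creatine-deficient mice might respond differently. However, an inhaled agent equilibrates by partial pressure, so lower weight does not itself mean a higher dose, and we have no specific evidence of a sensitivity shift large enough to cut connectivity by 40%. More decisively, any such shift would recur under the same protocol. It could affect how we explain the difference, but it would not change the number needed to reproduce it.

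We are also borrowing an effect size from twelve mice per group, so it is imprecise, with a standard error of roughly 0.4. If we had picked this network as the best of many comparisons, we should expect shrinkage, and a true difference of 0.15 would need about 39 per group. But nothing you describe says it was picked that way, and somatomotor connectivity is a natural endpoint, so 0.2 is a reasonable stated target.

For a two-sided test at 5% with 90% power, we get 2 × (1.96 + 1.28)² / 1², or about 21 per group. The t-test correction puts 22 right on the threshold, so we round up to 23 analysable mice per genotype. Allowing roughly 10% for losses before day 140, failed intubations and unusable scans, we should budget 26 per genotype, or 52 in total.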